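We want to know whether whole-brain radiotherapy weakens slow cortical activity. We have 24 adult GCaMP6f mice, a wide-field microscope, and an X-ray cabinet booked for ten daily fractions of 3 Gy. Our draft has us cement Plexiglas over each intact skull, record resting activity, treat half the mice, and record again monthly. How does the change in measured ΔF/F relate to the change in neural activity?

Start with what reaches the camera. With window transmission a and background B, resting brightness is aF₀ + B and a transient adds aΔF. Therefore:

Measured ΔF/F = (ΔF/F₀) × k, where k = aF₀/(aF₀ + B).

The after-to-before ratio is then the neural ratio multiplied by k(after)/k(before). Dimming cancels if B is zero, but otherwise it shrinks the signal, as does blur.

Your draft assumes that k holds steady. However, a clinical X-ray course can degrade an implanted Plexiglas and dental cement window. Dividing by the sham ratio leaves that damage in the answer, because sham windows receive no dose.

To make k independent of treatment, keep every window unexposed:

1. Randomize age-matched mice to X-rays or sham anesthesia before surgery.
2. Implant both groups about 7–14 days after the last fraction, health permitting. This interval is unvalidated.
3. Compare hemoglobin-corrected signals at matched animal and window ages, letting the unirradiated cohort replace the baseline.

Evidence for the damage is thin and its size is unknown, so track raw brightness and vessel sharpness at fixed settings.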